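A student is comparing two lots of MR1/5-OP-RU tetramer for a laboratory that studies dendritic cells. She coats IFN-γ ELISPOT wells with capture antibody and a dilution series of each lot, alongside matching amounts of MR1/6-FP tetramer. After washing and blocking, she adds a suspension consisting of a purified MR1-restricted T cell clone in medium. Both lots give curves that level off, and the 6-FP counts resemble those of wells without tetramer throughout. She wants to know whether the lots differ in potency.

**Question 1. Can she accept the 6-FP result as an ordinary negative control?**

Yes. The time for extra caution is when soluble MR1/6-FP is given to dendritic cells, because high concentrations can then activate a clone that ignores the same reagent on a plate. Her tetramer is immobilized, and the only cells in the wells are T cells. There are no dendritic cells to take it up. She is measuring direct recognition, and her control is negative in that very format at all the doses used. She can proceed with the standard analysis.

**Question 2. How should she compare the lots?**

First, she takes the wells without tetramer as background and plots replicate spot counts against coating concentration on a logarithmic axis. Next, she fits each lot to response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h is the slope and EC50 is the half-maximal concentration. The flat control needs no fit.

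She then fits the lots together twice, once with a shared EC50 and once with separate values, treating the other parameters identically. With SS as the residual sum of squares and df as the residual degrees of freedom, she calculates:

F = [(SSshared − SSseparate)/(dfshared − dfseparate)]/(SSseparate/dfseparate).

Finally, she obtains a P value from the F distribution, using dfshared − dfseparate and dfseparate as its degrees of freedom. A small value supports a difference in potency.

**Question 3. What should she report?**

She should give both EC50 values and their ratio with confidence intervals, together with the test result. If they differ, the lot with the lower EC50 is more potent. She can also state that recognition of the coated tetramer was ligand-specific over the tested range. No additional wells containing presenting cells are needed to support either conclusion.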